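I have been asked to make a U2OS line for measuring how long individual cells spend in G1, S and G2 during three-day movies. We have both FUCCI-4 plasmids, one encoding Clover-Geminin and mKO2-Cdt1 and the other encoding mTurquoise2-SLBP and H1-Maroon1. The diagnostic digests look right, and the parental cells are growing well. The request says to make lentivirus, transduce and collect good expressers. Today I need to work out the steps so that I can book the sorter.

Before packaging anything, I should delete H1-Maroon1. It would make a convenient sorting marker because it is always visible, but stable lentiviral expression can slow U2OS proliferation, and timing is what I am measuring. It only adds a view of mitotic condensation. The other three colors distinguish G1, S and G2. Evidence for the defect is limited and its size is uncertain, but I lose nothing I need.

I will confirm the sites on the SLBP plasmid map, cut with EcoRI, gel-purify the backbone, religate and sequence the junction.

All the remaining colors oscillate, so I need drug selection. I will put SV40-driven cassettes into the MluI sites, with neomycin resistance on the SLBP vector and hygromycin resistance on its partner. After packaging them separately and transducing with both, I will select for four to seven days, starting near 200 µg/mL G418 and 150 µg/mL hygromycin and adjusting from kill curves.

The sort needs an asynchronous culture at least 48 hours past splitting. I will plot Geminin against SLBP, color by Cdt1 and collect along the cycling trajectory. For G1, I want low Geminin, moderate SLBP and modest Cdt1. The request for good expressers could mislead me here, because Geminin-low cells brightest for both Cdt1 and SLBP are often quiescent or senescent. I will exclude them, locating the boundary in a parallel culture by low Ki67, high p21 and enlarged nuclei.

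I will freeze stocks early and replace cultures within a month with thawed, re-sorted cells. For analysis, I will segment on the three merged channels, subtract background from a perinuclear ring and inspect tracks across divisions. Before handing over the line, I will compare its growth with parental cells, check the gates against DNA content and record a full three-day pilot.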